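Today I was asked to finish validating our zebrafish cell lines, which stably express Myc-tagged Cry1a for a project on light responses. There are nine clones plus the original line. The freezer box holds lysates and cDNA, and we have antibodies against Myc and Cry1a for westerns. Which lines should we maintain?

What would success look like here? Cry1a inhibits Clock-Bmal, which drives cry and per genes. Adding it permanently could cut native production and remove stabilizing partners, leaving a weaker total band even with ten times the message. That possibility rests on slim mammalian evidence, so I'll check it across our fish clones. Still, demanding a stronger band would be unsafe. Any line showing full-length Myc-Cry1a goes on to qPCR for a direct target such as per1b. I'll maintain those with consistent repression relative to the original cells, whatever their total Cry1a.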